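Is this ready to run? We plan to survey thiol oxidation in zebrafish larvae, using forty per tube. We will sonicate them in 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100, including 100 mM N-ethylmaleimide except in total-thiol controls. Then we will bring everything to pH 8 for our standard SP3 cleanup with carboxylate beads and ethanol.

One step assumes that binding needs its customary aqueous conditions. When a solvent forces unfolded molecules out of solution, their charge and solubility in water can be poor guides to where they go. Here, ethanol probably aggregates denatured protein onto the beads despite their like charges. Your adjustment may therefore gain nothing, while encouraging oxidation in the unblocked controls.

With albumin and mammalian lysates, SP3 works well straight from this pH 6.0 buffer, and the N-ethylmaleimide is compatible. I suspect that larvae will also give about 90% capture, but pilot one unadjusted tube. Mix 200 µg in 200 µl with 40 µl of beads at 50 µg/µl, add 400 µl of absolute ethanol, and shake for five minutes. Compare the supernatant with input dilutions on a gel, correcting for volume. If no more than 10–20% remains unbound, delete the pH adjustment.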